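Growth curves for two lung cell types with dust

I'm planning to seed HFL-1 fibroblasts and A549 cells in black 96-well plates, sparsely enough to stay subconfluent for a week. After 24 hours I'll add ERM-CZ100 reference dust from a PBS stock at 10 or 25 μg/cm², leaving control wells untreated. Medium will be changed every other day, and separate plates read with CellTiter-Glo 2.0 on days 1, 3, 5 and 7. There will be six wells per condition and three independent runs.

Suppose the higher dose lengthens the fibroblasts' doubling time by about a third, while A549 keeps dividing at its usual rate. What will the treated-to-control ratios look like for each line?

At the higher dose, the HFL-1 ratio will start near 1 and fall progressively through the week, while the A549 ratio will stay close to 1.

A doubling time one third longer means that treated fibroblasts complete three doublings for every four in the controls. After n control doublings, the ratio is therefore 2^(−n/4). Counting from dust addition, and assuming a control doubling time of 36 hours, you would see roughly 0.89, 0.71, 0.56 and 0.45 on days 1, 3, 5 and 7. With a 24-hour doubling time, the values would be about 0.84, 0.59, 0.42 and 0.30. The gap keeps widening because the cultures remain subconfluent, so the controls never plateau. The lower dose will probably lie between these values and 1.

CellTiter-Glo measures ATP, so could the dust lower the signal without changing cell number? The higher dose is only about 8 μg per well, and any light absorption should remove a small, roughly constant fraction in both lines. It would not produce a steadily growing deficit in just one. Likewise, a fixed drop in ATP per cell would shift the curve without changing its slope. Neither should obscure a twofold to threefold difference from slower division.

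On a plot of log ratio against time, expect an approximately straight downward line for HFL-1 and a flat one for A549, with the separation clear by days 3 to 5.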